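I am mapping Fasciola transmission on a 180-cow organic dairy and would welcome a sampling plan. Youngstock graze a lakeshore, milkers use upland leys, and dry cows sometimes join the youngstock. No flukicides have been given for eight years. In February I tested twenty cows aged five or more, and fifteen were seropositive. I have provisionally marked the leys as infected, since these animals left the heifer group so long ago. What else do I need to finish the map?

Mark the leys as unknown for now. Cattle lose most flukes within two years, but the survivors can apparently keep a large share of untreated cows seropositive well beyond that. The lakeshore could explain all fifteen.

1. List where each cow spent her rearing summers and every dry period.

2. Before turnout, collect serum from second-season grazers, first-lactation animals and the oldest cows. Plot S/P% against age, where S/P% = 100 × corrected sample optical density ÷ corrected positive control optical density.

3. Run coproantigen tests and egg counts on the adults. Scarce eggs and low to moderate antibodies that wane with age favour persistence. Uniformly high antibodies, strong antigen signals and several shedders favour reinfection. The evidence is limited, and no validated threshold divides the two.

4. Most importantly, follow seronegative cows on the leys and keep them away from the lakeshore when dry. Repeat serology at housing and faecal tests in late winter, because antigen and eggs lag behind antibodies.

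Seroconversion in that group puts the leys on your map. Continued negatives indicate low risk for that season.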